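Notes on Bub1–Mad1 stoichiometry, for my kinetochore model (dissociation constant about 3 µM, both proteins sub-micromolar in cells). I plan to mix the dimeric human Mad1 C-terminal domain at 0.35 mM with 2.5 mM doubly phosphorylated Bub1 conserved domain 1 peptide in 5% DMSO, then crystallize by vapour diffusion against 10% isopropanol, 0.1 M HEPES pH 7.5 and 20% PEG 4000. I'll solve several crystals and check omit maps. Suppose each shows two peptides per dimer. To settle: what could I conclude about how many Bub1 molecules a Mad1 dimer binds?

A crystal shows which sites can fill under the conditions in the drop, and it selects whichever complex packs best. Even with two peptides bound per dimer, my mixture leaves roughly 1.8 mM free peptide, about 600 times the dissociation constant.

That matters because the 3 µM value may describe only the first binding event. If the first peptide distorts the dimer and weakens the second site to, say, 200 µM, that site would still be about 90% filled in my mixture, but under 0.5% filled at sub-micromolar Bub1. Isopropanol, DMSO and lattice contacts could shift occupancy further. Omit maps would confirm that both peptides are present, but every crystal shares the same bias.

I could therefore conclude that a Mad1 dimer has room for two Bub1 peptides, but not that it binds two in solution or at kinetochores. Before fixing the model's stoichiometry, I need ITC in aqueous buffer with accurately measured concentrations, fitting one-site and sequential two-site models. Until then, I'll model the second affinity separately and include the one-peptide case.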